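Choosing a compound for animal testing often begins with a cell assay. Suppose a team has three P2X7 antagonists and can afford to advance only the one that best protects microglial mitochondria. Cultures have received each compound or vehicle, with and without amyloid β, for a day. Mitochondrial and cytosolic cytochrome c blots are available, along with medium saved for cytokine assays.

Most people would choose the compound giving the faintest cytosolic band. However, blocking P2X7 may reduce cytochrome c export in microvesicles, leaving more in the cytosol and making a protective compound look poor.

Rank candidates by mitochondrial loss, 100 × (1 − m_amyloid/m_control), where m is mitochondrial cytochrome c divided by an unaffected mitochondrial marker, and each control contains the same compound. Favor the smallest loss, allowing for uncertainty. Because export is not firmly established, pellet the medium's vesicles and blot their cytochrome c before committing, even if LDH leakage is low.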